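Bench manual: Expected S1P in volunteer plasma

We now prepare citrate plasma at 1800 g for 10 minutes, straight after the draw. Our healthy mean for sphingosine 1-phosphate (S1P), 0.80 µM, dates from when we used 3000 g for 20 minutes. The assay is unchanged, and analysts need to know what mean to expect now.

The old spin was long and hard enough to lift S1P slightly, perhaps by squeezing red cells.

1. Count platelets in both preparations. Moderate spins can eliminate their large S1P contribution, but clearance varies between labs for unexplained reasons.
2. Only if both are platelet-poor, pencil in a lower mean, about 0.72 µM. This uses a guessed factor of 0.9.
3. Divide fresh draws between both settings, because labs disagree about this rise. Replace the estimate with 0.80 × exp(mean(ln(new/old))), and report its confidence interval.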